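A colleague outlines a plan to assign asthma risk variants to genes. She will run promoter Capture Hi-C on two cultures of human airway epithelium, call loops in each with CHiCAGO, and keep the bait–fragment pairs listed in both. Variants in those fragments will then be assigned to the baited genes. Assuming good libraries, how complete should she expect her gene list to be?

Expect substantial gaps. Only about a fifth of CHiCAGO calls repeat exactly, and many others recur on nearby fragments, so her intersection will lose supported gene links. She should match each bait's calls within 20 kb, which recovers some losses but cannot pinpoint a variant's enhancer. Switching callers for higher agreement need not improve the loops. Results differ between labs, so she should repeat the matching with one culture's calls shuffled, preserving calls per bait and distances from baits, then adopt the smallest window that captures most of any gain above chance.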